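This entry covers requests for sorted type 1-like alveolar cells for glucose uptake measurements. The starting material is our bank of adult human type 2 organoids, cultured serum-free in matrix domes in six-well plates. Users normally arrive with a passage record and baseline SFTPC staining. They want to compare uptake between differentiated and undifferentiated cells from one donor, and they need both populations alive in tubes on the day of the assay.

1. Expand for about ten days to build cell numbers.
2. Supplement complete expansion medium with a LATS inhibitor, starting with 10 µM TRULI. **Retain CHIR99021 and all growth factors.** AGER appears regardless, whereas the conventional withdrawal recipe can yield unhealthy organoids that resist intact dissociation.
3. Refresh every two to three days for seven days to sustain treatment. Darkening is expected.
4. Disperse domes in about 1 mL TrypLE per well at 37°C. Pipette and examine every four minutes to avoid overdigestion. Treated cultures may require thirty minutes.
5. Once cells are mostly single, add 10 mL cold wash medium to halt digestion. Pellet at 400 × g for five minutes.
6. Sort live AGER-positive singlets, because type 2 cells remain. Record them as largely transitional.

Before first use, optimize dose and digestion by live AGER-positive singlets per spare dome, as the viability benefit is unquantified. Compare with stained intact organoids to detect lost cells or epitopes, and validate the uptake assay on sorted cells.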